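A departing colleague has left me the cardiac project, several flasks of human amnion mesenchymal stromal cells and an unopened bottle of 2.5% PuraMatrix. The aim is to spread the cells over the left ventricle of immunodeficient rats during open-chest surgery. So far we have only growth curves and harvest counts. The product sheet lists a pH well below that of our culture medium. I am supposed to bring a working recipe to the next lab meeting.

Most people would reach for NaOH and bring the peptide to pH 7 before letting it touch cells. Here that increases death within ten minutes, with compact peptide aggregates as the suspected cause. The next temptation would be to sonicate the lumps away. Viability would recover and the milky product might pass a tilt test, so I could easily believe I had succeeded. Yet almost none would remain on the heart an hour later. The peptide probably has to complete its assembly on the surface.

My recipe will therefore contain no added base. Mixing with cells in Hanks' balanced salt solution (HBSS) gives pH 4–5, which amnion cells can bear for an hour. Body fluids presumably neutralize it afterward.

Concentration is where I should be fussy. I want 0.8–1.0% after mixing, since a weaker coat holds badly and 1.2% starts killing cells. I'll begin in the middle.

First I'll sonicate the original stock to reduce its viscosity. For one heart, the calculation is 80 µL × 0.9 ÷ 2.5, or about 29 µL. Adding 11 µL of 36% sucrose makes 40 µL at about 10% sucrose, which won't set by itself. A second tube gets a million cells in 40 µL HBSS. Only when the ventricle is in view will I gently pipette them together and spread the mixture drop by drop. Salt sets it slowly enough to allow at least twenty minutes of handling.

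The case against neutralizing rests on little data, so I'll verify my own preparation. Across several concentrations, I'll stain for dead cells at 10 and 60 minutes alongside saline. Anything that runs when 20 µL is held vertically for five minutes is out. The deciding check is whether labeled cells remain on a beating heart after an hour inside a closed chest.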